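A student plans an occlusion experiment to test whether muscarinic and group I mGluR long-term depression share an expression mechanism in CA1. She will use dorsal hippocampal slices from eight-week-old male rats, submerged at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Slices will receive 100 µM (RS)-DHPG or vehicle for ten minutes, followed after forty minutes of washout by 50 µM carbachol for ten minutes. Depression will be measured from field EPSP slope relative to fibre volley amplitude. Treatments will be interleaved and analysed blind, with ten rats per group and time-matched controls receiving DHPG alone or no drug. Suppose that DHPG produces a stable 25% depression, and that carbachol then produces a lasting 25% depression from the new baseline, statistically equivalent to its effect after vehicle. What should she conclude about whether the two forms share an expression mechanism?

Occlusion works by using something up. If one treatment drives an expression mechanism to its limit, a second treatment that depends on that mechanism has nothing left to act on. An undiminished second response therefore argues for separate mechanisms only when the first has been saturated.

Consider what the numbers allow. DHPG takes the response from 100 to 75, and carbachol takes it from 75 to about 56. This could happen if one drug reduced transmitter release and the other removed AMPA receptors. It could equally happen if each removed a quarter of the receptors then present through exactly the same machinery, provided that machinery could lower the response to, say, 40. Both accounts predict her result.

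It is tempting to treat the stable depression after DHPG as evidence of a limit. However, stability shows only that the change persists. Nor does a high concentration settle the matter, because fully activating receptors for ten minutes need not exhaust the process downstream. None of her groups tests whether more DHPG would produce more depression.

Other explanations are well covered. The time-matched controls would reveal slice rundown or a drifting DHPG response. Relating slope to fibre volley accounts for changes in the number of axons recruited. Removing CA3 and blocking GABA-A and NMDA receptors largely excludes recurrent activity, altered fast inhibition and NMDA-dependent plasticity. Blinding and interleaving guard against bias, and statistical equivalence means she has more than a failure to find a difference. We can therefore trust the observation while being quite sure that it does not separate the two accounts.

She should conclude only that one DHPG application does not occlude carbachol depression, which leaves a shared expression mechanism possible. To decide the question, she should repeat DHPG applications, with washouts, until a further one produces no additional lasting depression, and then apply carbachol, comparing it with slices given vehicle on the same schedule. A full carbachol effect at that point would favour separate mechanisms, whereas a much smaller one would support a shared limiting step.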